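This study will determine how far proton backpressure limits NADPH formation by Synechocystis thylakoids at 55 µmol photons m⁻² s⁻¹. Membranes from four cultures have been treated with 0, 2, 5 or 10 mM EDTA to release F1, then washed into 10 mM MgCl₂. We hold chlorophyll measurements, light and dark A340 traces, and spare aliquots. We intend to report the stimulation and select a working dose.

Rates from EDTA-treated cyanobacterial membranes reflect two opposing changes, because F1 removal speeds electron flow while phycobilisome removal reduces light capture. In modest light, a possible doubling can look like a plateau about a third above baseline. The existing traces will therefore be descriptive only.

The primary analysis will use aliquots reconstituted with purified phycobilisomes, including untreated controls. Each milliliter will contain 5 µg chlorophyll and antennae equivalent to about 18 µg phycocyanin plus 9 µg allophycocyanin. Mixtures will stand for 20 minutes at room temperature in darkness before pelleting and assay. Antenna loading will increase until rates are stable.

Stimulation will be the dark-corrected slope of reconstituted, treated membranes divided by that of reconstituted controls from the same culture. Controls will receive 2 mM ADP, with and without 5 µM FCCP. We will select a dose approaching the FCCP rate. Any shortfall will prompt checks for incomplete stripping or damage, starting with F1 and phycobiliprotein immunoblots.

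Whether doses below 10 mM suffice after reconstitution is unsettled, so all will be retained.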